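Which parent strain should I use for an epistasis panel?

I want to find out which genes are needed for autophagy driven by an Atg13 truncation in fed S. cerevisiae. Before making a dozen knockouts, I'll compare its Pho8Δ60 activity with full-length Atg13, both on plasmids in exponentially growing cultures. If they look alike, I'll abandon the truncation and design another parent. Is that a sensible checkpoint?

Add a hydroxyurea (HU) comparison first, or you could throw away a usable parent. Constitutive autophagy can barely register in dividing cells. With the Atg13-44A plasmid, HU turns a small difference into a large one and leaves wild type at baseline. Whether a truncation responds likewise is something you will have to test.

Dilute both log-phase strains to OD600 0.3 in identical medium. Give each an untreated flask, a nitrogen-starved flask and a flask with 200 mM HU from fresh 2 M stock. Follow OD and assay four hours later.

A rise confined to the truncation is promising, whereas a rise in both strains is confounded. Two flat readings, despite slowed growth and a good starvation response, mean no induction was detectable in this setup.

Reduced dilution of the enzyme probably explains the boost, but HU could also provoke autophagy in the mutant. Your panel would therefore identify requirements under HU, without measuring untreated flux. If only the truncation responds, keep it and make atg17Δ and atg19Δ first, looking for loss of signal only in atg17Δ.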